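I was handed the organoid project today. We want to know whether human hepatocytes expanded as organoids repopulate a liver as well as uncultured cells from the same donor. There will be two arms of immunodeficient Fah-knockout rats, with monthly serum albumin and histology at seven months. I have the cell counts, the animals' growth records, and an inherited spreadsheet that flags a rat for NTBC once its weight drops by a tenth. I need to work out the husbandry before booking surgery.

My comparison needs hosts that survive many rounds of injury, whichever cells they carry. That makes the spreadsheet the weak point. These rats can have severe liver damage without much weight loss, so the flag may come too late. Could I just leave a little NTBC in the water? That only buys time, since an uninterrupted low dose also kills within weeks. I have to cap the duration.

I will put both arms on seven days at 0.2 mg/L, then four at 5 mg/L, repeating from a week before surgery. Both get retrorsine, 30 mg/kg intraperitoneally, a week before cycling starts, and 2.5 million cells by portal vein.

If the organoid arm lags, I will be tempted to prolong selection. I must not, because nine-day stretches could lose me half the hosts. The spreadsheet becomes a list of bottle-change dates, with weights kept for early rescue and humane endpoints.

The schedule is thinly supported, and I cannot assume organoid cells will thrive under it. I will first check survival, enzymes, and fibrosis in a few ungrafted rats.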